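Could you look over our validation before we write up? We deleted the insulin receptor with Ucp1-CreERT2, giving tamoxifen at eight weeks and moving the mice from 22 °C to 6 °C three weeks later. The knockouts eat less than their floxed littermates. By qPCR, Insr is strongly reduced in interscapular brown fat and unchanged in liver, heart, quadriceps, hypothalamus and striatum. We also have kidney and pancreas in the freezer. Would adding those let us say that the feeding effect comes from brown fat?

Two more organs will not settle it. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells even when a panel like yours is clean. A longer list still misses what nobody dissects, and whole brain would dilute the signal. If recombined cells supplied a fraction f of the transcript, complete loss shifts qPCR by −log2(1 − f) cycles, or just 0.03 cycles at 2%. Let a reporter choose your tissues.

1. Cross your exact driver to Rosa26-tdTomato. Constitutive Ucp1-Cre can behave differently and is no substitute.
2. Induce at eight weeks with your usual doses and temperature schedule. Include Cre-negative mice for background fluorescence and uninduced carriers for leakiness.
3. Survey organs broadly under a fluorescence stereomicroscope, then section them to identify labeled cells. Include the brain ventricles, keeping the choroid plexus intact.
4. Dissect each positive site separately and test for the recombined Insr allele, or use an in situ probe against the deleted exon. The reporter may recombine more easily than Insr, so red cells are only candidates.
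5. Measure Insr in white fat after the cold exposure. It may be unchanged despite browning, because Cre and tamoxifen must be present together.
6. Ask whether receptor loss at any extra site could alter feeding. The choroid plexus expresses Insr, so deletion there would warrant confirmation with an independent driver or local deletion in brown fat.

If you submit before the survey, write: "Insr mRNA was reduced in interscapular brown fat but not detectably in liver, heart, quadriceps, hypothalamus or striatum. Reporter recombination has been described in a small fraction of choroid plexus cells with this line, a site we did not examine."

The driver remains highly selective for brown fat. The choroid plexus evidence is thin and qualitative, and it establishes neither target gene loss nor an effect on physiology.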